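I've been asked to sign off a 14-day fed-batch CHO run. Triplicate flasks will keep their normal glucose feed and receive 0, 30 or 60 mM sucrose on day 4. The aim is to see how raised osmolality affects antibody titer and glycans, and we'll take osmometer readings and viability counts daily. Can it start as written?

A sugar bolus over full glucose, with glycans as the readout, gives me pause. A building block supplied beside a much commoner one can seem useless, perhaps because little gets taken up and used. Galactose and fucose can fail this way yet work as a share of the feed, though the record across labs is mixed and each case needs checking.

But that problem requires an additive that cells must use as a precursor. This sucrose only has to stay dissolved outside them, and CHO cells essentially don't metabolize it. Its osmotic contribution adds to that of the glucose, however much is fed, and the osmometer measures the treatment directly. I'll approve the boluses with the glucose feed unchanged.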